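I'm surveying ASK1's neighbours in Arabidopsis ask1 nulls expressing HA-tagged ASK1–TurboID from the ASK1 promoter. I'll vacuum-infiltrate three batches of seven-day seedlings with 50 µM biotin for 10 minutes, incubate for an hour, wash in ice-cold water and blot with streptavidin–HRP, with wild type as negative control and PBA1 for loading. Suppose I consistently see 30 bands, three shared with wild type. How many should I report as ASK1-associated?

Subtracting the three shared bands leaves 27. Suppose those were reported as ASK1-associated and many later proved unrelated, despite even PBA1 loading and agreement between batches. The error would trace back to the subtraction. Wild type contains no TurboID, so it reveals endogenous biotinylated proteins and nonspecific streptavidin binding, but cannot show what TurboID labels regardless of its fusion partner.

That unseen background is likely to be substantial. As the fusion moves through the cytosol and nucleus, it labels accessible lysines on proteins it meets by chance. An hour in 50 µM biotin allows many such encounters, and a small labelled fraction of an abundant bystander can outshine a heavily labelled but scarce F-box protein. The native promoter and null background limit excess bait and favour its incorporation into SCF complexes, but do not prevent these encounters. For 27 to be right, bystanders would have to contribute essentially no visible bands, whereas they could plausibly contribute most of them.

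Bands also do not correspond to individual partners. One will almost certainly be self-biotinylated ASK1–TurboID, others may be its fragments, and any band can contain several proteins. An anti-HA blot would identify the fusion and those fragments that retain the tag.

No number of ASK1-associated bands can therefore be reported from this experiment. The supported statement is that 27 bands were reproducibly detected in the ASK1–TurboID line and not in wild type, showing that the ligase is active. Genuine neighbours are probably among them, but identifying them requires a control such as HA-tagged YFP–TurboID, matched for compartment and labelling activity and treated identically. Streptavidin capture and quantitative mass spectrometry can then identify proteins enriched over that control, with CUL1 and known F-box proteins serving as positive checks.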